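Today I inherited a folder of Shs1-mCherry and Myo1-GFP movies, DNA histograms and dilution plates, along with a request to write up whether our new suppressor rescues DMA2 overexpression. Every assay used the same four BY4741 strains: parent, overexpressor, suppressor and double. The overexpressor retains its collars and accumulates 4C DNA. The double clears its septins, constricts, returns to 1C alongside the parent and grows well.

Do I need a second set of strains with another BUD4 allele? That matters in W303, where repairing the native frameshift for septin imaging can change whether a suppressor restores division. These are BY4741, an S288C derivative whose BUD4 is already intact. Nothing was repaired for filming, and all the measurements describe the same genotypes.

The ordinary four-strain comparison is therefore enough. Clearance, constriction, division and growth all recover, so I will quantify each against the controls and report that the suppressor rescues cytokinesis in BY4741.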